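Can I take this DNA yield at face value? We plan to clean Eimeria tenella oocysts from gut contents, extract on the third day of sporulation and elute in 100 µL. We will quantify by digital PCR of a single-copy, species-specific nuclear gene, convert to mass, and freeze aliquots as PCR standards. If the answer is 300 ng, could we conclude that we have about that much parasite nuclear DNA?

Best answer: A yield from such mixed starting material invites the question of what else was counted. Any measurement that responds to bystanders will inflate the target. Absorbance and fluorescent dyes respond to everyone's DNA, which is how a young oocyst extract can look plentiful and give almost no parasite shotgun reads. About five weeks in dichromate at room temperature improves that, probably by letting foreign DNA break down.

The inflation requires an indiscriminate signal, however, and you have none. Chicken and bacterial DNA lack your target gene, so they add nothing to the count. You could report about 300 ng of parasite nuclear DNA. Extract on day three and make your standards as planned.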